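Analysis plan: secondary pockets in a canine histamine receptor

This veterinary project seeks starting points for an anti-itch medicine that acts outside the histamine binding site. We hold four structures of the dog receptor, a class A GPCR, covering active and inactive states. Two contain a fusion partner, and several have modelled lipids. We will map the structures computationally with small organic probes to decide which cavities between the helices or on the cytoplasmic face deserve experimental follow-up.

The conventional analysis accepts a pocket when its main FTMap hot spot holds at least 16 probe clusters, but that standard comes from soluble proteins and can discard over a third of real interior allosteric sites in GPCRs. Potent ligands can bind where the main hot spot holds only about 7 to 13. A likely reason is that orthosteric and lipid sites draw on the same limited supply of clusters. We will therefore select by rank within each structure.

1. We will trim each model to its seven-helix domain and rebuild missing side chains, keeping probes out of irrelevant domains and artificial holes.
2. We will run FTMap, which ranks single hot spots by cluster count, and FTSite, which ranks grouped hot spots by probe-protein contacts.
3. A pocket will pass if it contains FTMap hot spot 0, 1 or 2, or matches one of FTSite's top three sites.
4. Before rejecting a pocket, we will sum hot spots that share its cavity and have centers within about 5 Å, then accept it if it reranks in the top three. Support for this step is anecdotal, so we will label these cases.
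5. Passing in any of the four structures will suffice, because counts shift with conformation. Counts will guide priority only, as no lower cutoff has been validated.
6. We will overlay bound ligands and lipids to flag orthosteric and lipid sites, which often lead the ranking.

We will first check the procedure on related receptors with known modulators, scoring a hot spot within 5 Å of the removed ligand as a hit. Misses will prompt a wider rank limit.

Selected pockets will be reported as candidates, since the false-positive rate is unknown. Recovery may be poorer in structures solved without a modulator. We will draw no conclusions about membrane-facing surfaces, for which neither program is parameterized.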